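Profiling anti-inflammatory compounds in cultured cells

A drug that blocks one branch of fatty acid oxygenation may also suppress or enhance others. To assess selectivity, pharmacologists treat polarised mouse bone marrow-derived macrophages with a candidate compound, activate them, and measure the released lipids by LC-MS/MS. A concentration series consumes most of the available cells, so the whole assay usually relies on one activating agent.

Inhibition is measurable only when uninhibited cells make ample product. Although effective in human macrophages, A23187 (2.5 µM, 15 minutes) can leave little signal to suppress in these mouse cultures. The better default is sterile-filtered Staphylococcus aureus-conditioned medium, which typically elicits much larger amounts of COX and 5-, 12- and 15-LOX products. Apply it at 1% v/v for 3 hours at 37 °C in PBS supplemented with 1 mM calcium chloride. Laboratories report varying success, so establish that each pathway responds above a broth-only vehicle before testing compounds.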